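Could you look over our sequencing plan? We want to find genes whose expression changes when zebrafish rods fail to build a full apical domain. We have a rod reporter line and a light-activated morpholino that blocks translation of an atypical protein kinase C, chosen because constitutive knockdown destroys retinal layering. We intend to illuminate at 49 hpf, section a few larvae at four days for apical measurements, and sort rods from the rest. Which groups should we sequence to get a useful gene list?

The usual choice is to illuminate just before differentiation, as you propose, but this leaves the existing kinase at work. Morpholino binding and protein decay can take nearly a day. You could end up sequencing rods that built normal apical domains, so settle the timing before making libraries.

1. Move illumination to about 30 hpf. This is the onset of differentiation, 52 hpf, minus a 22-hour lead. Even 42 hpf may be too late. Residual protein probably protects layering in the meantime.

2. Anneal the morpholino and its photocleavable sense strand at about 1:1. Find an exposure that reproduces conventional knockdown when given at 5 hpf. This may take up to about 20 minutes.

3. Pilot 24, 30, 36 and 42 hpf, and select the latest time giving a robust apical defect with intact layers. Stain for the kinase at 52 hpf. The suggested lead rests on few genes and no direct decay measurements, so this check matters.

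4. Keep injected, unilluminated siblings to the end, since the cage can leak over several days.

5. Confirm that rods differentiate, and count them. You may lose half or more, so collect extra larvae for sorting. Also targeting a redundant paralog could leave almost none.

6. Verify each batch by its apical fraction. Divide the distance from the outer limiting membrane to the inner segment tip by the distance from the outer plexiform layer to that tip.

7. Sequence rods from verified knockdowns, their unilluminated siblings, and illuminated controls without the targeting morpholino, using independent clutches as replicates. Remember that the profiles describe only the rods that remain.

If you need an intervention near 50 hpf, use a kinase inhibitor with a vehicle control. It acts on protein already present, so it can work when blocking translation comes too late.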